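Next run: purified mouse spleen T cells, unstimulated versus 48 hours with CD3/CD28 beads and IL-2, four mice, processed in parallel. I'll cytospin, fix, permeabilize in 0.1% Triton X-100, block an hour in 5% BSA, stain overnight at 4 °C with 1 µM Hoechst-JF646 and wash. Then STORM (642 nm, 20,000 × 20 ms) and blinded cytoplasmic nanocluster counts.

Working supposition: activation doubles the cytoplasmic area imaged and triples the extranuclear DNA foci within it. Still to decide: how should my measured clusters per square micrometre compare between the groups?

Let's put the count over the area first. If a resting cell has N foci in area A, an activated cell has 3N in 2A, so the true density rises 1.5-fold. Now we ask whether our clusters will track those foci.

Suppose dye sticks to cytoplasmic protein or membrane. STORM can turn one repeatedly blinking molecule into a cluster, and a uniform background would add the same density to both groups, pulling the ratio towards one. If false clusters were a fifth as dense as the real resting foci, we'd get about 1.4; if equally dense, 1.25. To erase the difference, they would have to outnumber real foci severalfold. That seems unlikely here. Hoechst-JF646 becomes much brighter on binding DNA, we wash out free dye, and a DNA focus holds many binding sites, so it should yield far more localisations than a stray molecule. A DNase-treated slide lets us set that threshold and check the remaining background.

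Next, the resting T cell has only a thin cytoplasmic rim beside an intensely stained nucleus. Nuclear signal spilling into that rim could inflate the resting density, but it would need to supply half as many clusters again as the real foci to cancel the rise. Excluding the same narrow margin around each nucleus should keep it well below that.

We should also expect many real foci to be mitochondrial nucleoids, which multiply as T cells grow. They already count as extranuclear DNA in our supposition, so they leave the arithmetic alone, although we would need a mitochondrial marker before calling any of it free cytosolic DNA.

We should therefore measure roughly 1.5 times as many clusters per square micrometre in activated cells, perhaps slightly less with residual background. Reporting counts per cell and area alongside it will show the underlying threefold and twofold changes.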